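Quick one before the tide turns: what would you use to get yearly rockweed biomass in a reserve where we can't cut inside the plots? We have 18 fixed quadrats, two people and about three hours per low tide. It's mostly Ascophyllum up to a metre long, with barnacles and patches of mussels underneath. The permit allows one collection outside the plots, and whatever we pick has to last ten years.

I'd use length and basal circumference, taken around all of a plant's shoots 2 to 3 cm above the holdfast. Maximum circumference predicts clean plants' mass better, but your mussels may settle among the fronds and bind them, inflating girth and making shoots tear when separated.

1. Collect about 200 plants if permitted (at least 50 to 60) across the full size range, matching the plots' shore heights and survey month. Measure them as you would in the plots, clean them, weigh them blotted, then dry at 60°C to constant mass.
2. Regress log mass on log(length × basal circumference), correcting for bias when you back-transform. Check whether squaring circumference fits better.
3. In the same month each year, measure every plant above about 10 cm, sum the predicted masses by quadrat, and count the smaller ones. Allow three or four tides initially.
4. Write down your tape height, tension and rule for merged holdfasts. The basal method is less well tested, so have both people repeat about a tenth of the plants, and trust quadrat totals over small individual changes.

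Score fouling each visit, and leave bound shoots tangled. Record basal shoot counts in both the collection and the plots, so you have a backup equation using length and shoots.

If time is too tight, canopy depth at fixed points with a graduated rod is quicker and gentler, though coarser. Calibrate that during the same collection by probing whole quadrats before clearing them.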